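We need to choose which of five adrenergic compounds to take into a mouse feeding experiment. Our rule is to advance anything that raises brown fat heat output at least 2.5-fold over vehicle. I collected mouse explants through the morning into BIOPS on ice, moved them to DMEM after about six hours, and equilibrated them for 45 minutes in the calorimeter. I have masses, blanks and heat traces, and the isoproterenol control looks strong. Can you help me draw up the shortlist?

The usual approach is to divide each compound's output by the vehicle output, but your denominator is probably too low. Hours on ice, even in BIOPS, can halve basal heat despite rewarming, while stimulated output survives. A twofold response can then look threefold and pass your cutoff. A strong isoproterenol control cannot exclude this.

Repeat the measurement before choosing, because no fixed correction is reliable across compounds.

1. Put 4–22 mg pieces straight into 37 °C high-glucose DMEM with stabilized glutamine, HEPES and 1% bovine serum albumin. Load within six hours, balancing treatments across dissection order.
2. Include untreated pieces harvested just before loading.
3. Weigh the pieces, equalize total volumes, add compounds, seal, and equilibrate for about 45 minutes.
4. Calculate blank-subtracted heat per gram over one window before the cumulative curves flatten.
5. Check the held-to-fresh basal ratio and its confidence interval, since the evidence for warm holding leaves room for modest losses.

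If the baseline holds, apply your 2.5-fold rule to the new data, and report absolute outputs beside each ratio.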